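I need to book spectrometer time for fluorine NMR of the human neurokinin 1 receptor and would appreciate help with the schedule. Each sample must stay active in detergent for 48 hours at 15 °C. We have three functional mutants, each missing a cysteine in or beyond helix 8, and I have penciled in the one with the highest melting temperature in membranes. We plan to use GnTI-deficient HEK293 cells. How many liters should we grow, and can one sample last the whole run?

Both answers depend on the construct's lifetime in detergent, which your membrane data cannot supply. Your favorite could lack a palmitoylation site, a loss that can go unnoticed in membranes and then sharply shorten the life of purified receptor. A mutant you passed over could last almost as long as wild type. Settle this before booking.

1. Purify all three mutants and wild type from small cultures into the NMR detergent, with equal ligand and cholesteryl hemisuccinate concentrations. Record the yields. About 20 ng suffices for a G protein activation reaction.

2. Incubate at 40–42 °C, changing the temperature if needed to see wild type decay. Put timed aliquots on ice, subtract assay background, and calculate A(t)/A(0), the fraction of activity left. A ramp of 1 °C per minute gives a second comparison. These results overrule the membrane order.

3. Submit wild type and mutants for tandem mass spectrometry after trypsin and/or chymotrypsin digestion. Request no reduction or alkylation, since reductants can strip palmitate, and a search for +238.23 Da on cysteine. Acylation is fragile and often partial, so an undetected site may still be modified.

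4. Leave the acylated cysteine intact and substitute another. If the purified comparison proves impossible, trust a mapped site over a membrane melting temperature.

5. Retain N-terminal glycosylation. Your cells' short glycans may well suffice. Check their contribution with PNGase F-treated and mock-treated samples of wild type and the acylation mutant.

6. Hold the chosen, labeled construct at 15 °C for 48 hours, assaying periodically. Bacterially expressed receptor, if you have it, shows what lacking both modifications may cost.

Schedule a fresh sample before activity falls below your acceptable limit. The culture volume is the number of samples times milligrams per sample, divided by purified milligrams per liter. Rank reversal is documented for only one receptor and detergent system, so base the booking on your own pilot.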